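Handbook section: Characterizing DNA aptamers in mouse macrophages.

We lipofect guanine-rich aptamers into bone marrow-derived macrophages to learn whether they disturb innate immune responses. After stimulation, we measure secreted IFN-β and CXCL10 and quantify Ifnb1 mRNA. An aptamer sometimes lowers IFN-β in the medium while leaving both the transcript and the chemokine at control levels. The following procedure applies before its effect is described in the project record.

Do not record the effect as interferon-specific yet. In human THP-1 cells, G-rich DNA can suppress translation broadly while CXCL10 escapes. Whether mouse macrophages behave likewise needs testing, as follows.

1. Run the stimulus with equal masses of aptamer or a variant with thymines in place of terminal guanines, to test their contribution. Keep untreated cells as a baseline, and count viable cells, since chemokine output cannot establish health.
2. Measure overall translation. Treat with cycloheximide (100 µg/ml) roughly eight hours after lipofection and fractionate the cytosol on a 10–50% sucrose gradient. Diminished polysomes in the 254 nm trace signal a general shutdown.
3. Measure each message, because the trace hides exceptions. Add a fixed amount of foreign RNA to each of four fractions, extract, and perform RT-qPCR. Express 2^(Ct_spike − Ct_target) as a proportion of its total across the gradient.
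4. Compare with the variant. Cxcl10 gaining in heavy fractions while Ifnb1 leaves them supports escape. Normal profiles instead justify examining protein export, degradation and ELISA interference.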